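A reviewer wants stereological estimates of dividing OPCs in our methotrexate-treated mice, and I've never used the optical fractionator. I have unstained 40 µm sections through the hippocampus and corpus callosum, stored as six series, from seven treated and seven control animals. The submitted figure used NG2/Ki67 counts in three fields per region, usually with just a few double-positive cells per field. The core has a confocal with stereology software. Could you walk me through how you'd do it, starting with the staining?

I'd stain one complete, randomly chosen series per mouse and sample it densely, because your double-positive cells are rare. Pilot one animal per group first, with the slides coded.

Stain free-floating with your established NG2/Ki67 antibodies plus Iba1. Dividing microglia can label for NG2 and stay branched, so any microglial response to methotrexate could distort your comparison. Block in 5% serum from the secondary host with 0.2% Triton, then allow 48 hours in primaries at 4°C and two to four hours in secondaries at room temperature, followed by DAPI. If host species suit it better, use PDGFRα/Olig2/Ki67, which excludes both microglia and pericytes. Keep any antigen retrieval mild to preserve NG2. Mount in a nonhardening medium without letting sections dry out, and check that all labels reach the middle of the section. On spare sections, confirm that nearly all nonvascular NG2+/Iba1− cells express PDGFRα.

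Outline each region at low power using consistent anatomical boundaries, then count with a 60× or 63× oil objective. Measure mounted thickness at the sampling sites. If it is around 30 µm, use a 20 µm disector with guard zones of at least 3 µm. Count a cell when its Ki67+ nucleus, within a nonvascular NG2+/Iba1− cell body, first comes into focus inside the disector without touching the exclusion lines. Use z steps of about 0.5 µm, since NG2+ processes often lie against microglia. Tally NG2+/Ki67+/Iba1+ cells separately in both groups to see whether your submitted figure needs revising.

Start with a 100 × 100 µm frame on a 200 × 200 µm grid, and adjust toward 100 to 200 dividing OPCs per region per mouse. If you fall short, count the entire area, then add a second series if necessary. Tiled stacks let you do this offline with less bleaching. Count total OPCs on a sparser grid too, since methotrexate may deplete the population itself.

The estimate is your count divided by the product of the section, area and thickness fractions. Here that means count × 6 × 4 × 1.5. Aim for a Gundersen coefficient of error around 0.10 to 0.15, and report it with the sampling parameters, totals and percentage dividing, using seven mice per group as your n. If your sections cover only part of the corpus callosum, define that segment by landmarks and say so.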